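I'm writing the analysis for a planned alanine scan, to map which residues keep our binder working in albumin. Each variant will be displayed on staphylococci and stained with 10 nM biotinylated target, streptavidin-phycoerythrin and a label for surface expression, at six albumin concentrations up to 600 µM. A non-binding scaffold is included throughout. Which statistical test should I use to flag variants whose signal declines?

**Accepted answer:** Mutants often display unevenly, but your expression label covers that.

The harder issue is that testing for decline presumes that a massive addition to the medium is otherwise neutral. At high doses, marginal interactions count, sometimes without disturbing a blank. Saline lets gold nanoparticles make lipid vesicles leak, possibly by stiffening them, although saline alone does nothing.

Similarly, albumin can push up the signal of target binders while your non-binder stays flat. The evidence is slim and the cause unproven, but such a rise could cancel partial competition, so your script would miss affected variants.

Before choosing a test, add an unrelated binder of the same target, without albumin affinity, at all six concentrations. Subtract background, divide by display, and calculate R as signal with albumin over signal without. Then test whether R(variant)/R(reference) falls below one. This correction is unvalidated and assumes equal proportional enhancement, so match target occupancy where possible and check against a second reference.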